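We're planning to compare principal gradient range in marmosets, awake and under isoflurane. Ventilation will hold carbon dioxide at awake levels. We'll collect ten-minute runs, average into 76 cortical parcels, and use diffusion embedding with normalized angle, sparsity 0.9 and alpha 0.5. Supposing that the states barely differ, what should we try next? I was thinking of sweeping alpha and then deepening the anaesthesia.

Best answer: Many people would blame carbon dioxide for distorting the BOLD signal, but you will be controlling that. Consider instead the two steps that reduce your data before alpha ever acts. Once one stage has thrown information away, no adjustment further down can bring it back, and a stage that makes everything look similar can obscure what's left.

Sparsity 0.9 leaves each parcel seven or eight connections, dropping weaker ones that may change with state. Normalized angle then awards a similarity of 0.5 to parcels with nothing in common. You could conclude that the dose was too light when the contraction was there all along.

In macaques with a similarly coarse atlas, these settings can miss contraction that appears with a cosine kernel or 50–90% density, while moving alpha between 0.1 and 0.9 changes little. Lost contrast is only the probable reason, and the evidence is slim, so treat this as something to check in marmosets.

Vary kernel and density, and write that plan down before seeing any contrast. Make cosine at 10% density your primary, with alpha 0.5, and add normalized angle at sparsity 0.9, 0.5 and 0.1. A fragmented cosine graph can exaggerate range, so increase density throughout if you find one. Publish every variant's standardized effect size. If the defaults are hiding a contraction, the alternatives should show it more clearly and agree on its direction.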